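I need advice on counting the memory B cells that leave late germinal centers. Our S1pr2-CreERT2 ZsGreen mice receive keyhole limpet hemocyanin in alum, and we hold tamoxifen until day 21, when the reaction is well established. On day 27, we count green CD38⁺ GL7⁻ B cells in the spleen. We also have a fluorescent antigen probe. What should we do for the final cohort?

Even on day 21, your driver labels activated cells becoming memory outside germinal centers, potentially doubling your count. The probe may enrich them, and excluding IgM loses real output. Introduce Vav-tTA and Col1a1-tetO-H2B-mCherry to track divisions. Start doxycycline on day 18 (2 mg intraperitoneally, then 1 g/L in 5% sucrose water for six days). Count green memory cells as predominantly germinal center-derived only if their mCherry is low, judged against that mouse's germinal center and follicular cells. Reports conflict, so check that those cells are more mutated than the bright ones.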